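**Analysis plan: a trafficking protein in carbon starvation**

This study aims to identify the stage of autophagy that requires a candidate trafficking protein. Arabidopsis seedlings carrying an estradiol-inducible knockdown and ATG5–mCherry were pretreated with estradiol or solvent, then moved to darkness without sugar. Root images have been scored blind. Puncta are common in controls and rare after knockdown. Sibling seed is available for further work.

No stage will be assigned from these scores, because ATG5 can appear diffuse while accumulating on membranes. We will fractionate identically treated roots without detergent and immunoblot ATG12–ATG5 and ATG18. Membrane association will equal pellet target/PIP2;7 after knockdown divided by that ratio in controls. ATG8–PE will be quantified separately on 13% gels containing 6 M urea.

Lower association despite unchanged lysate levels will support defective recruitment or retention. Maintained or increased association with less ATG8–PE will suggest a subsequent block, at or before lipidation. Preservation of both will point toward defective assembly.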